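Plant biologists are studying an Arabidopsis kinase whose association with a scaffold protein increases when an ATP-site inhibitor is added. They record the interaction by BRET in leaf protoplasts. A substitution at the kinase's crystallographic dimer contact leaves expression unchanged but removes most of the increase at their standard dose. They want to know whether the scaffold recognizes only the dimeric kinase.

Begin with how drug produces signal: it must first bind. Suppose it binds only one kinase conformation, with dissociation constant K0, and a fraction f of unbound kinase adopts that shape. The observed constant is K = K0/f, so occupancy at free concentration L is L/(L + K0/f).

An interface substitution that lowers f therefore lowers occupancy without touching the pocket. BRET would fall even if the scaffold accepted monomers perfectly well. Whether this kinase behaves that way is unknown, so K must be measured for each inhibitor used.

Purify both variants, determine a fluorescent tracer's Kd for each, and titrate inhibitor under conditions of negligible depletion. Competition gives Ki = IC50/(1 + [tracer]/Kd). If the mutant's Ki is higher, widen the protoplast dose range accordingly and verify comparable occupancy there. Measure kinase-kinase BRET alongside scaffold BRET, comparing EC50 ratios and unscaled amplitudes.

A missing scaffold response supports a need for dimers only when drug binding is maintained and dimers are eliminated. Otherwise, try another interface substitution or leave the question undecided.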